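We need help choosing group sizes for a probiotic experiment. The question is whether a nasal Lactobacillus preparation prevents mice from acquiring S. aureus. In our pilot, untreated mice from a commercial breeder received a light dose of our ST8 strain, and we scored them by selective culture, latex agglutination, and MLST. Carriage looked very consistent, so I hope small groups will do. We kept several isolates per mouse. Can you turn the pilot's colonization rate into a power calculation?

First verify that the pilot isolates are the strain you gave, by sequencing their spa repeats alongside your stock. Breeder mice can arrive with S. aureus that is also ST8, and it may be all you recover. Your consistent carriage could thus conceal little or no acquisition, leaving the probiotic nothing to prevent.

Count a different spa type as another strain. With no baseline samples, back up matches using whole genomes or a validated strain marker. Then recalculate the control rate as mice with verified inoculum over mice dosed.

If residents turn up, repeat the pilot in noncarriers, since residents may have blocked a dose that would otherwise work. Evidence for that blocking is partly indirect, and the repeat will give you the rate you actually need. Enter it, with the smallest worthwhile reduction, into a two-proportion power calculation, allowing for cage effects.

Budget for nasal and fecal screening of each shipment before any treatment, spare animals to replace carrier cages, and shams housed apart. Use confirmed inoculum carriage as the main experiment's endpoint too.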